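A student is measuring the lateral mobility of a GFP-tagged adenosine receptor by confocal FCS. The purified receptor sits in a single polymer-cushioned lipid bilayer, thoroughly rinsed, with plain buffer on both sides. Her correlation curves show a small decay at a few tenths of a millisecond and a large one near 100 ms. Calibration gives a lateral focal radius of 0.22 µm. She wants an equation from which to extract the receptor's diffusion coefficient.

Fit one 2D diffusion term multiplied by a blinking term, as usual. The reason follows from what lies in the focus.

In a cell, the roughly 2 µm long focus also captures receptor on internal membranes, whose diffusion can resemble millisecond blinking and needs its own 3D term. This rinsed bilayer has only buffer around it, so that pool is absent.

Two sources of fluctuation remain. First, receptors wander across a Gaussian spot of radius w₀. Their mean squared displacement is 4Dτ, giving a correlation of 1/(1 + τ/τD), with τD = w₀²/(4D). Second, GFP switches between bright and dark states, giving an exponential with dark fraction T and relaxation time τT. The processes are independent, so their factors multiply:

G(τ) = (1/N)·[1 − T + T·exp(−τ/τT)]/(1 + τ/τD) + G∞

N is the apparent particle number and G∞ is the offset. Let τT fit the early decay, and inspect the weighted residuals as for any fit. With τD near 0.1 s, D = 0.22²/(4 × 0.1), or about 0.12 µm²/s.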